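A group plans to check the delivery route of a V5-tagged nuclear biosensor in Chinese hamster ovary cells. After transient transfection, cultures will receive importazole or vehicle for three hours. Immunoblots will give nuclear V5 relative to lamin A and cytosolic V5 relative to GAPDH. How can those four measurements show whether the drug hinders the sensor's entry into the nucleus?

Each band reflects both abundance and location. Let T be the total sensor and f its nuclear share. The normalized nuclear and cytosolic signals are

N = aTf and C = bT(1 − f),

where a and b describe recovery and detection, assumed equal between treatments.

Suppose the drug multiplies T by k and changes f to g. Then

N_drug / N_vehicle = kg / f

C_drug / C_vehicle = k(1 − g) / (1 − f).

Reading nuclear loss alone assumes that k equals one. Yet in transiently transfected human HeLa cells, importazole can weaken both bands, for reasons not established. In hamster cells that is only a possibility, and results differ between labs, so k needs measuring.

Dividing the first ratio by the second eliminates k:

R = (N_drug / N_vehicle) / (C_drug / C_vehicle) = [g / (1 − g)] / [f / (1 − f)].

Thus R falls below one when the nuclear share falls, even if both bands fade. However, a compartment-specific loss also changes R, and nuclear signal near background makes it unreliable. These limits shape the procedure:

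1. Express a non-nuclear V5 protein in parallel to gauge background and general decline.
2. Treat both sets with drug or vehicle from 16 to 19 hours after transfection. A possible, though potentially toxic, starting dose is 50 µM.
3. Estimate k for each construct from whole lysates against a total-protein stain, since the two may differ. Count viable cells, and try milder treatment first if totals or viability collapse.
4. Fractionate three independent experiments and calculate R for each.
5. For independent support, consider co-immunoprecipitating importin β1 and imaging sensor mutants that bind it weakly.

With k near one and clean fractions, read opposite nuclear and cytosolic changes as redistribution. If the sensor's k exceeds one or differs from the control's, normalize to the sensor's total and verify by imaging. If both totals fall similarly, accept hindered entry only when R is reproducibly below one and the control shows no similar nuclear decline.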